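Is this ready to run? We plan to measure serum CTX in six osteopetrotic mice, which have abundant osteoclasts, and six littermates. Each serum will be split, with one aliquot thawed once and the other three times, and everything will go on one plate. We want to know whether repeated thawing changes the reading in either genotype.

Variation between plates, the customary objection, disappears with your single plate. More interesting is that your animals differ in the amount of tissue generating the marker, and a larger source can pass for a more active one. Osteopetrotic mice can have around 2.5 times normal CTX while their osteoclasts hardly resorb, probably because more bone surface supports more cells. Judging those cells takes a direct resorption assay.

Your mutants may well read high too. To mislead you, though, that excess would have to be interpreted as osteoclast performance. Your question compares two aliquots from one mouse, and whatever its skeleton contributes is present equally in both.

Go ahead as written. Divide each thrice-thawed reading by its once-thawed partner, and report that recovery, with its confidence interval, for each genotype.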